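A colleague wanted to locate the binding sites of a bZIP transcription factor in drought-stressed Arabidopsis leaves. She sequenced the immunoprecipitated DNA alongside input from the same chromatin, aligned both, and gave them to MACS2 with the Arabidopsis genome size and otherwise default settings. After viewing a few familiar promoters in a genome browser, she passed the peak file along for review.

Most people would supply the input just as she did, expecting cleaner calls. However, patchy input can understate background and make noise significant, which familiar promoters will not reveal. She should set `--nomodel --extsize` to her measured insert size, then call peaks with and without input. Peaks appearing only with input should stand above their ChIP flanks and exceed matched random regions in motif frequency. If most fail, she should take the no-control calls and remove obvious input pileups. Otherwise, she should keep the input. Evidence for this effect comes from liver, so leaves need their own check.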